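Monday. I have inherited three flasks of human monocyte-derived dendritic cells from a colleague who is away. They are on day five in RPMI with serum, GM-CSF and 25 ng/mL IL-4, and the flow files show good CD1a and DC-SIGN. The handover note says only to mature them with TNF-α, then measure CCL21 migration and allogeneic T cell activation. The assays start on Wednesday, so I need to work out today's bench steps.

Spiking the flasks would be quickest, but the IL-4 would fight the TNF-α, costing me CCR7, migration and T cell activation. Even swapping nine-tenths of the medium could leave 2.5 ng/mL, and 1 ng/mL already lowers CCR7. I'll therefore spin everything down, floaters included, and do three big washes in unsupplemented RPMI. Then the cells get 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only. Since the evidence is slim, I'll add IL-4 back to one well per donor and compare on Wednesday.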